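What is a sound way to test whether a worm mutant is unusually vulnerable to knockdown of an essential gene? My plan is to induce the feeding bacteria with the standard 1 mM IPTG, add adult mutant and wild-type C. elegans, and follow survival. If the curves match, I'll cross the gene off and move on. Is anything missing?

Add a culture induced with 0.25 mM IPTG alongside the one at 1 mM. Those are the concentrations in the liquid, before seeding.

Full induction can make a sensitive mutant look normal. With rrt-1 RNAi, wild-type adults outlive gcn-2 mutants by around a tenth at 0.25 mM, but at 1 mM both die at much the same early age. For that pairing, just use 0.25 mM. I can't predict whether yours will follow suit, which is why I'd run both.

Set up the two genotypes at the same time on RNAi and on identically induced empty vector at each dose. Aim for about 100 animals per group, divided among several plates. Work out how much life each genotype loses against its own control, and compare those losses dose by dose.

The pattern to distrust is sharply shortened life with overlapping curves. Short lives with well-separated curves are perfectly usable.

Keep your gene on the list until you have seen both doses, and switch to 0.25 mM if it consistently distinguishes the strains better.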